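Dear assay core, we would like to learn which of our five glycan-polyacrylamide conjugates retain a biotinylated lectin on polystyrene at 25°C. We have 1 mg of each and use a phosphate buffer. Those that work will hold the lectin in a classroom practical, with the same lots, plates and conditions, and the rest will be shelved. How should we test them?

Rejecting candidates on one artificial support can be risky, because a simplified target may lack the neighbours that make it recognisable. A nanobody, for instance, can miss two histone proteins offered separately although it binds the pair. Likewise, a glycan can fail on one carrier and bind on another, making a lectin's specificity look too narrow.

For that mistake to arise, the tested material must represent something else. Yours represents nothing else, since these coated wells are exactly what the class will use. A conjugate that fails here is unsuitable, whatever its glycan might do elsewhere.

The ordinary assay will do. Coat each conjugate at about 10 µg/ml beside glycan-free polyacrylamide, block, and titrate the lectin at 25°C. Wash as the students will, subtract the carrier signal, and keep those that give strong, reproducible binding.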